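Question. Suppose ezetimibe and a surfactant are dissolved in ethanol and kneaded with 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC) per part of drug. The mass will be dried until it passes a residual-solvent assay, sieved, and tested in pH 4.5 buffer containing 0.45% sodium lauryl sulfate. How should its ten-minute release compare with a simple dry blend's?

Model answer. Leftover ethanol is the obvious concern, but the assay covers that. More telling is that a bulk ingredient accompanies the drug through evaporation. Solids wetted and dried together can acquire a new architecture, which may help or hinder the escape of a solute. Composition alone therefore cannot predict speed.

The bulk ingredient here is MCC, and the direction has to be learned by experiment. Ezetimibe prepared this way can lose to the dry blend, possibly because matrix-like aggregates form. One might then wrongly dismiss solvent loading altogether.

I would thus expect no assured gain, even with high solubility and low crystallinity. Drying with MCC accelerates some formulations and retards others, and laboratories differ. A better starting point is to load the croscarmellose alone, dry at 40 °C for a day, sieve to 0.3–0.85 mm and add MCC last, which can approximately double early ezetimibe release. Establish the ranking by testing both routes, at equal composition and granule size, against the dry blend.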